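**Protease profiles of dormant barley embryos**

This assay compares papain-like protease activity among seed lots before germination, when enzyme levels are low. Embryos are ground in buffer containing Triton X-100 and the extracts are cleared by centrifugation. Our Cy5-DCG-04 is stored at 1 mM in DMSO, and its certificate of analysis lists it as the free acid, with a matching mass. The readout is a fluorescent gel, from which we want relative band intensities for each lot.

Dilute this stock and label as usual. Scarce proteases in detergent extracts can be obscured when the probe is the standard ethyl ester, which may tag many other proteins. That form benefits from an hour in dilute NaOH before use. Our certificate shows that the stock is already the acid, so there is no ester to remove, and base would only put the epoxide and dye at risk.

1. Dilute 1 µl of stock with 9 µl DMSO and shield it from light. The resulting 100 µM solution is convenient to pipette and spares the main stock repeated handling.
2. Bring all extracts to the same protein concentration in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Mild acidity suits these enzymes, and the reductant keeps their catalytic cysteine reactive.
3. Split each extract into two 50 µl portions. Give one 10 µM E-64 and the other vehicle, then wait 30 minutes. Even the acid can produce some background, and this pair reveals it.
4. Add 0.5 µl of working solution to each tube to reach 1 µM. Incubate for one hour at room temperature in darkness, timing all tubes alike because labelling accumulates.
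5. Heat the samples in reducing SDS sample buffer. This ends the reaction, while the covalently bound probe stays attached.
6. Load equal amounts of protein, with each pair in adjacent lanes, and scan for Cy5 below saturation. Stain the gel afterwards so that uneven loading is not mistaken for a difference between lots.
7. Quantify the bands that E-64 blocks, subtracting the matching control signal. Only these should be reported as active cysteine proteases. Use independent extracts of each lot to judge variation.
8. If those bands are too faint, run a time course and adopt the time giving the best ratio of competed signal to background. Simply adding more probe may brighten the background too.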